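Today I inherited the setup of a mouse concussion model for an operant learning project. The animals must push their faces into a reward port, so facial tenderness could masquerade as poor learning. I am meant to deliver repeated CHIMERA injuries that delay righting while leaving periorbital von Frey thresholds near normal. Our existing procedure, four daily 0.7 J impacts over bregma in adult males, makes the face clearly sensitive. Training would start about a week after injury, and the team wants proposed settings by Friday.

Most people would first turn down the energy until the tenderness disappeared. That could also remove the concussion we want, and it assumes that righting delay and facial sensitivity move together. They can come apart with placement. Shifting the same impacts about 5 mm forward of bregma can leave thresholds near sham while delaying righting just as much. I will therefore try position first, odd as it feels to move closer to the face.

1. I will keep four daily impacts at 0.7 J and define two midline positions by external landmarks, one over bregma and one about 5 mm anterior.
2. I will ink the piston and log every mark. No sharp boundary is known, so I cannot assume that backward drift is harmless, and righting times would not reveal it.
3. I will randomize a pilot to sham, bregma and anterior groups. The bregma animals will show that our tester can detect allodynia when it is present.
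4. I will record righting after each impact and have thresholds measured blind on day six, with further tests across the training period.
5. I will fit threshold = sham mean + site effect and estimate the difference between sites with a confidence interval. The anterior-minus-sham interval must also exclude a drop that we agree beforehand would matter, since a nonsignificant result does not establish normal sensitivity.
6. I will score grimace around day five and measure trigeminal Egr1 in a subset around day seven. Brain Gfap, Aif1 and Cd68 can document a glial response, but they cannot tell me whether the face is tender.
7. I will size the main study using data from the selected site, including a check that it actually affects learning.

My proposal will say that support for this approach is limited to males and a narrow time window. Anterior impacts could still cause spontaneous pain or small, earlier or later threshold changes, so welfare monitoring stays the same.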